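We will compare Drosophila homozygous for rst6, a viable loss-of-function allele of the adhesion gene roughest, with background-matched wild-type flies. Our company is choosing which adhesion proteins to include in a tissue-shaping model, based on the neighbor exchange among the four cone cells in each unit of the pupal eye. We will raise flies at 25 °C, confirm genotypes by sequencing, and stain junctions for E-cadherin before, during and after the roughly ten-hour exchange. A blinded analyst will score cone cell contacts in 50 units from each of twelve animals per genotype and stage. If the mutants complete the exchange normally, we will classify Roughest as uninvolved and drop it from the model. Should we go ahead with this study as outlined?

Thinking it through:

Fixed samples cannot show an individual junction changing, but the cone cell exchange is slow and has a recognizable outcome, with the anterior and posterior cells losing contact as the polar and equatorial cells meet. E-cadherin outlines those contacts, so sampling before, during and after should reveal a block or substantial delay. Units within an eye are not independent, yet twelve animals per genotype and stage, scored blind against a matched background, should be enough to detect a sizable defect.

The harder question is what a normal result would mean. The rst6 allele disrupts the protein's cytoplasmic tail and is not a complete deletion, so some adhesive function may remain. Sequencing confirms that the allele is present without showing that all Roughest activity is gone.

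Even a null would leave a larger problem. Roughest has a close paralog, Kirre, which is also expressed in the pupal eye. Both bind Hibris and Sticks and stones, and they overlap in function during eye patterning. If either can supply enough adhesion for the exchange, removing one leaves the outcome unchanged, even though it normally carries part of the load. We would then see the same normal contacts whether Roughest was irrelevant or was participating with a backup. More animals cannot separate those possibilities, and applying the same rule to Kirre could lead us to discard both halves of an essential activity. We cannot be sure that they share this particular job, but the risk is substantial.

We should also ask whether a homozygote is the right kind of perturbation for a process in which cells trade partners. Cells can sort by differences in adhesion, so what counts may be how each compares with its neighbors. Our mutants alter all four cone cells and everything around them together. The ranking of their contacts might survive that, although losing Roughest from only two cells might overturn it. We cannot tell from the design whether this happens, but we can see that no uniform loss, however complete, would test it. We would need mutant and normal cells side by side, including the primary pigment cells that form the group's outer boundary.

So we should not proceed as outlined, and we can be confident that a normal result would be insufficient. We should add marked FLP/FRT mosaics, record which cone and pigment cells are mutant, and compare failure rates for each pattern with fully normal and fully mutant units. Roughest stays unless well-sampled patterns are all normal and we have also ruled out residual activity and cover by Kirre.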